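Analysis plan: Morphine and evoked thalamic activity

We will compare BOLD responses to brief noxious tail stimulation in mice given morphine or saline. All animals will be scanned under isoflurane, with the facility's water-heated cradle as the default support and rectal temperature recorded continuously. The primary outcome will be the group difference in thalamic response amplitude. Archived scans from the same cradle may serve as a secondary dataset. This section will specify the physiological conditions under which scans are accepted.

Normal rectal temperature alone will not qualify a scan. Such cradles can hold the core at target while belly contact reaches 45 °C or more and the back remains around 35 °C.

If maintaining core temperature requires water above about 38 °C, we will assess the cradle before enrollment. Thin fiber-optic probes will be calibrated in the magnet, where they can under-read by several degrees. In a few mice with stable rectal temperature, we will sample several belly–floor sites directly above the pipes and use the highest value.

The cradle will be accepted if all sites lie within 2 °C of rectal temperature. Any site at about 40 °C or above will require a change to a grid suspended in a chamber with independently heated floor and shell, which abolishes the hot contact. Chamber air will be 36.0 °C, with rectal, dorsal and ventral readings at 36.3 ± 0.5 °C. Intermediate results will prompt warmer surroundings, cooler water and reassessment.

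Archived scans with hot or unmeasured contact will be flagged as possibly confounded, since its influence on pain responses remains undetermined. The primary analysis will include only scans acquired with an accepted warming arrangement.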